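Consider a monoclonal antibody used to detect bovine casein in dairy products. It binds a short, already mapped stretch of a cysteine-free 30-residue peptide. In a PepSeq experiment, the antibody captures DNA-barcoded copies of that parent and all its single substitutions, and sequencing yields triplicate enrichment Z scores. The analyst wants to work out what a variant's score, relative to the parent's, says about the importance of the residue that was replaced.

A barcode is counted when its whole peptide conjugate is recovered. The score therefore reflects both epitope recognition and anything else affecting recovery. As rough bookkeeping, write

R = Z(variant)/Z(parent) ≈ E × F × C,

where E represents epitope disruption, F represents sequence context, and C represents an introduced cysteine.

For flanking variants without cysteine, E and C equal 1, leaving R ≈ F. These ratios can scatter widely in both directions, with no consistent amino acid trend.

For flanking cysteines, R ≈ F × C. Because F has no consistent direction, the median ratio across positions estimates C. An argument from bivalent dimers predicts C above 1, but expect it below 1, however distant the epitope. That direction is empirical and rests on few antibodies, so check your own median.

It follows that one low ratio, especially for cysteine, cannot establish a low E. Require most replacements to abolish binding, such as mean Z below 5 for at least 12 of 19 with a strong parent, and confirm that the position lies within the mapped stretch.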